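When a measurement combines groups that behave differently, the behaviour of any one group may be diminished or erased.

Consider mice choosing between two sides for a reward. While engaged, they tend to switch after a mistake. During lapses they stick to one side and accumulate errors, so the full record can imply that they repeat mistakes. Fitting the states separately uncovers the switching.

Yeast with weakened protection of chromosome ends offer a second example. Their growth can look normal because it is set by typical cells, although a minority carries long tracts of vulnerable single-stranded DNA. In both cases, an apparently uniform subject has to be divided before it can be understood.

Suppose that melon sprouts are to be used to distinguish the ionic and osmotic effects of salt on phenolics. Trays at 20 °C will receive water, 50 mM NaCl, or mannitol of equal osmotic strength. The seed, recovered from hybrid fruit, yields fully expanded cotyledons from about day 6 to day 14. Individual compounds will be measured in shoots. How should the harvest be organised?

The individuals in each unit develop on different schedules, which may mark different internal states. Averaging across states reduces any contrast found in just one. Early and late sprouts thus correspond to the engaged and lapsing mouse, and their identical appearance is as uninformative as the yeast's normal growth. An ionic effect restricted to one cohort could dwindle until salt and mannitol seemed equivalent, and the response would be wrongly called osmotic. Here, however, no statistical classification or microscopy is needed, since picking date identifies the groups.

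Melon cohorts a week apart can differ more in phenolics than salt treatments do, and need not share a salt response. Their responses to mannitol must be measured. Define two windows from a preliminary germination of about 200 seeds, allowing for treatment delays, and pick daily at full cotyledon expansion. Weigh and freeze-dry each tray's cohorts separately, obtaining about 0.1 g of each. Fit treatment, cohort and their interaction, with a random tray effect, and compare salt with mannitol within each cohort.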